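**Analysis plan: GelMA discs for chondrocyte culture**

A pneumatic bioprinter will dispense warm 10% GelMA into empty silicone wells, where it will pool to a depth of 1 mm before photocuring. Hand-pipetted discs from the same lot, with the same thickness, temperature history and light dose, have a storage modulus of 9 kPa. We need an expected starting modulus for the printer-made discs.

Use 9 kPa as the expected modulus, with no correction for printing. GelMA can come out more than ten times softer than a casting when it is printed into a gelatin microparticle bath, probably because trapped particles melt and leave pores. These discs form in empty wells, so they are effectively castings that a machine has poured.

Confirm the value by routine rheometry on three independent batches, using the settings applied to the hand-pipetted discs, and report the mean and standard deviation across batches.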